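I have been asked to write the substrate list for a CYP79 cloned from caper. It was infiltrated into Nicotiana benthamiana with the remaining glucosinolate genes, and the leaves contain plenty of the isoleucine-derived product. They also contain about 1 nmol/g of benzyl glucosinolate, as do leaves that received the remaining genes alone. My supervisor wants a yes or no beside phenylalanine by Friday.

Subtraction would say no, but an active CYP79 can abolish the host's benzyl background, so this peak could be entirely the caper enzyme's work. I will write "unresolved, 0–1 nmol/g with this pathway" and repeat at identical strain doses, adding a treatment with CYP79D2, which uses valine and isoleucine. My table will show unsubtracted values beside both controls. If a comparably active CYP79D2 removes the peak while my candidate keeps it, weak phenylalanine use is plausible. Evidence for such suppression is thin, so I would confirm by measuring oxime formation in microsomes given only phenylalanine.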